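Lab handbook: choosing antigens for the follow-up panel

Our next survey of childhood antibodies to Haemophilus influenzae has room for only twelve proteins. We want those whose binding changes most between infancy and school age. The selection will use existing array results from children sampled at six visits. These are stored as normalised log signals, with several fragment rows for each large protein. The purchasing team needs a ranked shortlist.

Binding to one region of a protein can level off early while binding elsewhere keeps increasing. Ranked by its brightest fragment, that protein appears unchanging and loses its place on the panel. Settle the scoring before ranking anything.

1. Measure agreement between fragments. Within each child, compute Pearson's r over visits for every pair from a protein. Average across pairs and children to reduce noise. Mark bright proteins that agree no better than near-background ones, since true antigens usually do better.

2. Draw fragment trajectories, especially for marked proteins, and look for raw readings near the ceiling. You are seeking a high, level trace with moving traces below it. Having the same winner at all six visits offers no reassurance, because this pattern produces exactly that.

3. Leave the high fragment in, as it may be the main antibody target. Where unrelated human monoclonals are available, test them on the array. If they fail to bind, general stickiness is less likely.

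4. Score affected proteins as (x₁ + … + xₖ)/k, using the log signals of all k fragments at every visit. This step can change the shortlist. When all but the leader rise by d, the score rises by d(k−1)/k, while the maximum stays still.

5. Leave single-spot values alone. Retain the maximum where just one unsaturated fragment responds, because dilution could cost that protein its place. For parallel traces, the choice hardly matters.

6. Calculate each child's last-minus-first score, average across children, and rank by the size of the change. Pairing makes each child their own baseline.

7. Before ordering, compare mean, maximum and fragment trends. Averaging still understates regional change, by half for a two-fragment protein. List the dominant and remaining regions separately for candidates that stay nearly flat.

It is not established how widespread this masking is, so rescore only where the traces support it.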